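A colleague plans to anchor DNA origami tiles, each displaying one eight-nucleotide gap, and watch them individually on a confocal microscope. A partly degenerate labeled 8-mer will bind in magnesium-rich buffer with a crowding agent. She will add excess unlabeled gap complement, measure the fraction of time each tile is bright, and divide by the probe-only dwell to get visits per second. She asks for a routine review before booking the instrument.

The divisor needs checking. In comparable gaps and buffers, matched competitor can markedly shorten measured dwells with no designed toehold. Dividing by too long a dwell would undercount visits. The evidence is limited and results differ between labs, so she should test the tiles themselves.

She should measure dwells and bright fraction without competitor, then with matched and mismatched strands separately, including her working concentration. If dwells are unchanged, her calculation stands. If they fall, she should divide by the dwell measured at that concentration.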